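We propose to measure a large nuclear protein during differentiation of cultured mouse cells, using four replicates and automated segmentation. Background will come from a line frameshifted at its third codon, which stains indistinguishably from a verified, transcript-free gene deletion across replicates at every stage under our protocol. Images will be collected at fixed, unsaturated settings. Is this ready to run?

I paused at the use of a minimally altered control as zero. Such controls mislead when they retain enough activity for the assay to register. With early frameshifts, as much as a tenth or so of normal protein can persist, probably from a downstream start, and subtracting it depresses every measurement.

For that to happen, though, the frameshift line must give more signal than cells that cannot make the protein. It gives the same, at the stages and under the conditions proposed. Its staining can therefore be treated as background. I recommend running the plan as written, subtracting the stage-matched frameshift mean from each sample and comparing the four replicates as usual.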